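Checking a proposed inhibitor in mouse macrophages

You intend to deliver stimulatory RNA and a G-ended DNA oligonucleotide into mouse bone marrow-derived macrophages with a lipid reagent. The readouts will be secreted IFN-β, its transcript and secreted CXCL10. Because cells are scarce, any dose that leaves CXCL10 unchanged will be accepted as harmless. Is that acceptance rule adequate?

No single secreted protein certifies health. In similarly treated human THP-1 cells, CXCL10 can remain normal while viability drops and a general halt in translation suppresses interferon. In mouse macrophages this is a risk to check.

Reserve wells for MTT at 20 hours. If IFN-β falls without its transcript, give 1 µg/ml puromycin for 10 minutes at 6 hours and blot for incorporation against total protein. Include untreated, cycloheximide-treated and RNA plus T-ended oligonucleotide controls. Reject any dose that lowers viability or translation, whatever CXCL10 shows.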